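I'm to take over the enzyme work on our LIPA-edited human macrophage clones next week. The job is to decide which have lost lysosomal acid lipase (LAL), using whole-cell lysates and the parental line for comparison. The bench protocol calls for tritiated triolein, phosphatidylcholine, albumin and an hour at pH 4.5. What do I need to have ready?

I need phosphatidylinositol, or I risk discarding real knockouts. Phosphatidylcholine alone can make LAL-free liver fractions look almost normal. That isn't established for macrophage lysates, so I'll check with parental cells and a sequence-confirmed null clone.

I'll emulsify 300 µM triolein with 45 µM phospholipid, either pure phosphatidylcholine or a 3:1 molar mix with phosphatidylinositol. Each gets tested with and without 20 µM Lalistat 2, since LAL may contribute on either. No difference between the lines anywhere would send me back to genotype and substrate. If the mix separates them better, I'll screen every clone on it.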